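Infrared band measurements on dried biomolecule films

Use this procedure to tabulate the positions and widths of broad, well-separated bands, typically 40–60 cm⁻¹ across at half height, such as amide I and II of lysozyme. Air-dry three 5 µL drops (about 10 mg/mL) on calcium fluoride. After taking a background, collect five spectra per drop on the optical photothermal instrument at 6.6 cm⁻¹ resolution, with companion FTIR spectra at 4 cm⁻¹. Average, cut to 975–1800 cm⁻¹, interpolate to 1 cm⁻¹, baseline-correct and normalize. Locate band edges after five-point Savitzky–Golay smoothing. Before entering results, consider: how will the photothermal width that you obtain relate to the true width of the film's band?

A measured band is the true band convolved with the instrument response, so the first question is whether 6.6 cm⁻¹ resolution adds appreciable width. For roughly Gaussian shapes, widths combine in quadrature. A 40 cm⁻¹ band becomes √(40² + 6.6²), or about 40.5 cm⁻¹, and a 60 cm⁻¹ band becomes about 60.4 cm⁻¹. At 4 cm⁻¹ resolution, the FTIR values are about 40.2 and 60.1 cm⁻¹. The mismatch in settings therefore contributes only about 0.3 cm⁻¹. Other line shapes change these figures somewhat, but 10% broadening would require a band only about 14 cm⁻¹ wide.

Smoothing adds even less. After interpolation to 1 cm⁻¹, five points span just 4 cm⁻¹, at most a tenth of the band width, and a Savitzky–Golay filter preserves such a broad peak almost exactly.

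Film thickness also deserves consideration. Each drop contains 50 µg of protein, giving a film roughly a few micrometres thick with a heavier rim. Strong absorption can flatten a peak and increase its apparent width. This chiefly threatens transmission FTIR at the rim, whereas the tightly focused photothermal probe weights a limited depth and is less susceptible. Substantial distortion would show as widths increasing from centre to rim, and is unlikely in the thinner interior.

The photothermal width should therefore be essentially the true width of the film's band, with instrumental broadening of roughly 1%, or about 0.5 cm⁻¹. This is probably smaller than the uncertainty from baseline placement. The widths can be tabulated as measured, with the resolution stated and no deconvolution, and any difference of several wavenumbers from FTIR should not be attributed to the resolution settings.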